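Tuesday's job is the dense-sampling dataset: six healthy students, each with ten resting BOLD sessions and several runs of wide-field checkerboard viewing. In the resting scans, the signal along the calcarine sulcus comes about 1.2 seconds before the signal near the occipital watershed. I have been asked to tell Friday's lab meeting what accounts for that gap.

That gap seems too long for arterial arrival, which spreads over roughly half a second. My leading explanation is that watershed tissue mounts its hemodynamic response more slowly. The literature is divided, so I'll let the checkerboard runs test it, since they excite visual cortex almost simultaneously. For both conditions, I'll find the τ maximizing corr[voxel(t+τ), reference(t)], using the gray matter mean at rest and the activated mean during stimulation. Correlated maps would mean nothing has to travel. I shouldn't expect global regression to close the gap either, as each network's fluctuations inherit similar delays.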